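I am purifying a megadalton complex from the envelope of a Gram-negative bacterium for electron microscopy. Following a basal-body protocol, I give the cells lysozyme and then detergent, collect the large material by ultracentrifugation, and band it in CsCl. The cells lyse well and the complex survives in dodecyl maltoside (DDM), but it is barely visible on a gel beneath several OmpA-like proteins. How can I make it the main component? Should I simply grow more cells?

More cells would bring more contaminants. Even with good lysis, undigested peptidoglycan can apparently hold OmpA-like proteins together in particles that copurify with your complex.

Extract with detergent first, clarify, and collect the high-speed pellet, where the wall is accessible. Suspend it in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM and protease inhibitors, with 5 mM EDTA and 0.5 mg/mL lysozyme. After 15 minutes at 37 °C, pellet again (140,000 × g, 40 minutes) and remove the liberated proteins with the supernatant. Support for this is qualitative, so run your current procedure alongside it.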